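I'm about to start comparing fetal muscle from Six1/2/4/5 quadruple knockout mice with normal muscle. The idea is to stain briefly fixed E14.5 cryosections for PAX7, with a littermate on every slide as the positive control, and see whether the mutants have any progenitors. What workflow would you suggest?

Test detection in the mutant itself. Although support is only anecdotal, citrate retrieval that works in littermates can leave these knockouts blank where cold acetone shows cells.

First, match dissection, skin removal and fixation across genotypes. Next, divide consecutive sections among citrate, acetone and both together, including slides without primary antibody. The acetone step is 10 minutes at −20°C followed by 10 minutes of drying in air. Count both genotypes using the treatment that shows the most genuine nuclear staining, or citrate if it does equally well. If everything stays blank, withhold any claim of absence until another progenitor marker supports it.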